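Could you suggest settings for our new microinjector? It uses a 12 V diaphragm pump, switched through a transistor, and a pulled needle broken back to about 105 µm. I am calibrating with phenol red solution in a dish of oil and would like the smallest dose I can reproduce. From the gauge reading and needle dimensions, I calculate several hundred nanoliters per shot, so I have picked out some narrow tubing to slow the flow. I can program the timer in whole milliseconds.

Run the pump at maximum pressure with pulses of 10 ms or less, and try the bare needle before fitting that tubing. Your calculation assumes steady pressure, which the needle probably never experiences during such a brief shot. The motor has to accelerate and fill the line, and liquid stays put until the capillary threshold is passed. Full drive gets there promptly each time. Gentler drive tends to misfire until you lengthen the pulse, leaving you with about twice the minimum dose.

Begin with several shots at 10 ms. Photograph them next to a scale and convert each diameter with V = πd³/6, so that 363 µm means 25 nL. Leave the pressure alone and take off 1–2 ms per round. When blanks appear or the spread jumps, return to the last dependable duration and confirm it with new drops.

Something around 25 nL, with a standard deviation near 15%, is plausible. That expectation rests on limited evidence, so trust your own photographs, and repeat them whenever the needle, liquid or pressure changes.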